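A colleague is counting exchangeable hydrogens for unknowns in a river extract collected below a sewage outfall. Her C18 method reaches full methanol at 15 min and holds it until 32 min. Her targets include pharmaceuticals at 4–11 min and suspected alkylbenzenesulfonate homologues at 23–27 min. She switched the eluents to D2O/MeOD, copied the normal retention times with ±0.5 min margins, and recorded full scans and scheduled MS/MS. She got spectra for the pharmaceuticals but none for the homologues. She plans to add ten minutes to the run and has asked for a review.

The homologues normally elute well after 15 min, which puts them in the isocratic hold. Compounds like these, with a polar head and a long apolar tail, can lose as much as roughly 10 min of retention in D2O/MeOD. Her windows probably opened after they had passed, and a longer run would not help.

She should first extract their masses from the full scans she already has, looking for a cluster of sharpened peaks at 15–18 min. Negative ions gain (n−1) × 1.00628 for n exchangeable hydrogens, so these sulfonates, with n = 1, should appear at their usual m/z.

She should then reacquire with an inclusion list that covers all late targets from 13 min to about 29 min, since some may stay put. The peak matching window needs the same range. Accurate mass, corresponding fragments and consistent movement across the series will confirm the pairs. The pharmaceutical windows can stand.

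This behavior is documented on only one column type, so she should verify its direction and size with a late-eluting surfactant standard in both eluents.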